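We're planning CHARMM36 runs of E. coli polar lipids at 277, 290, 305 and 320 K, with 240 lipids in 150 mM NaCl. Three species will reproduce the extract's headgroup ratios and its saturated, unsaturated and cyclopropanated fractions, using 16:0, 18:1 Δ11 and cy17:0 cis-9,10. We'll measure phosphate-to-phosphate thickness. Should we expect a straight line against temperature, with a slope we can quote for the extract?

Your design keeps the size of each category but leaves only one member in it. When a mixture loses its spread of shapes, the remaining molecules probably nest together more easily, and this shows most where the material is already close to ordering.

For you, the loss includes short 16:1 Δ9 chains, leaving all the double bonds at position 11. The bilayer may be roughly 0.05 nm too thick, with too small an area, and may partly order at 277 K. Your line would then curve upward at the cold end, exaggerating the extract's response to temperature. Experimental thickness, uncertain by about 0.3 nm, wouldn't reveal the error.

Relying on the dominant native chains can thus over-order a membrane, and a non-native chain can do better. Replace 18:1 Δ11 with oleoyl, 18:1 Δ9, whose bend lies nearer the centre and interferes more with packing. Retain your class fractions, particularly about 37% saturation, even where that means a PG with two cy17:0 chains and no saturated one.

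This advice rests on simulations, and other labs' findings are mixed, so run the full composition at your four temperatures too, with microsecond replicates at the coldest. Compare values and slopes for thickness, area and trans fraction, expecting up to about 0.02 nm of excess cold thickness even with oleoyl.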